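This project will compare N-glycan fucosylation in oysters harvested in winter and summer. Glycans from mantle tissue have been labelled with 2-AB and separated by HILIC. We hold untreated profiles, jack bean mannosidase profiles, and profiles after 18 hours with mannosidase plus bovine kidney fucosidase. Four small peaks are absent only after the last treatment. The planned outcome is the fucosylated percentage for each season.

Peaks vanish in a mixed digest when any activity present attacks them, including impurities. Bovine kidney fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase. Over 18 hours, this could remove terminal GlcNAc and let mannosidase degrade glycans that never held fucose. Summing the lost peaks could therefore inflate our outcome.

We will assign each peak as follows.

1. We will read the enzyme certificates and digest separate aliquots with glucosaminidase, mannosidase and fucosidase, beside an untreated control. Glucosaminidase sensitivity with full or partial mannosidase resistance will indicate terminal GlcNAc.
2. Because such glycans may also carry fucose, we will obtain compositions by mass spectrometry, distinguishing fucose (146.06 Da) from GlcNAc (203.08 Da).
3. Contamination is a likely but unproven explanation, so we will incubate our lot with a fucose-free, GlcNAc-terminated standard at matching substrate amount, dose and time. If GlcNAc is lost, we will repeat with recombinant fucosidase.

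Only peaks with confirmed fucose will enter the seasonal totals, using their untreated areas. Unresolved peaks will be listed as "fucosylation not established."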